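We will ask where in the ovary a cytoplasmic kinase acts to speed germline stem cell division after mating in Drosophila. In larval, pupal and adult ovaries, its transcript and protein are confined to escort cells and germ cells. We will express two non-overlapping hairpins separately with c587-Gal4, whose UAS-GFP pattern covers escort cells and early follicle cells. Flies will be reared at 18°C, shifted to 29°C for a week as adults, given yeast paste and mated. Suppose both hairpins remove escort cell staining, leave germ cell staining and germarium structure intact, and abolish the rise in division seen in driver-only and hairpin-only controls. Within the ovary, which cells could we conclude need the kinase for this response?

Your driver reaches both escort cells and early follicle cells, so its pattern alone cannot separate them. But a hairpin can only remove a transcript that is present, and follicle cells have neither the transcript nor the protein. Of the ovarian cells that make the kinase, only escort cells overlap with the driver.

Rearing at 18°C reduces Gal4 activity without switching it off, and c587 is active more broadly in the developing ovarian soma. That could have implicated cap cells or other niche cells, except that the kinase is confined to escort and germ cells in larvae and pupae too. Some early knockdown in escort cells remains possible, but that affects when the kinase is needed rather than where.

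The hairpins could silence other genes, though two non-overlapping sequences are unlikely to share an accidental target. Silencing generally stays within the expressing cell in flies, and retained germ cell staining argues against spread. Losing escort cells altogether would also remove their staining, but the intact germarium makes that a poor explanation.

A week at 29°C stresses flies as well as strengthening Gal4, and yeast paste itself stimulates stem cell division. Either might have obscured the effect of mating. Your controls get the same heat and food and still respond, so neither accounts for the loss. They also show that neither the driver nor the hairpin insertions alone are responsible.

The driver has activity outside the ovary, which these stains do not address. That limits a claim about the whole fly, but it supplies no other candidate within the ovary.

I would conclude that, within the ovary, escort cells need the kinase for the rise in stem cell division after mating, and I would be fairly confident of it. Just avoid writing that only escort cells need it. The germ cell pool was left intact, so you would know it is insufficient alone, while its necessity remains untested.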